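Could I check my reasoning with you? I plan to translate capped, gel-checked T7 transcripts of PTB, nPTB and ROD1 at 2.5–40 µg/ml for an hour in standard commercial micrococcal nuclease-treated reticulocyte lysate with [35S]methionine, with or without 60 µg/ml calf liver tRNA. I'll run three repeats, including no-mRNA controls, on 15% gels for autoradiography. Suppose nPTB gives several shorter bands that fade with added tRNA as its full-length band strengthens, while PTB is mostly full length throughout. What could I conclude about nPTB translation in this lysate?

The shorter bands are presumably incomplete nPTB chains, provided they are absent from your no-mRNA lanes. What matters is that they fade as the full-length band grows. That is what you would expect if ribosomes wait at codons whose tRNAs are scarce, then finish the chain once you supply more. Reticulocyte tRNA is specialised for making globin, so a message with very different codon preferences can run short, and liver tRNA broadens the supply.

Could ribonucleases be cutting the nPTB message instead? Ribosomes reaching the ends of broken transcripts would also leave short products, and your gel check only covers the RNA before it enters the lysate. But the micrococcal nuclease needs calcium and has been switched off with EGTA, and PTB comes through the same incubation mostly full length. You would need cleavage that favours nPTB and is also prevented by tRNA. Extra tRNA can't help a ribosome finish a severed message, so it would have to act as a nuclease decoy, and 60 µg/ml is a modest addition to a lysate already rich in ribosomal RNA and tRNA. Cleavage is therefore a poor explanation for this pattern.

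A simple increase in initiation doesn't fit either, since that should strengthen the short and long products together. You are seeing a larger share of chains reach completion. If tRNA is limiting, I'd also expect the short bands to be more prominent towards 40 µg/ml mRNA, where demand is greatest.

So you could conclude that nPTB elongation in this lysate is limited by the supply of certain tRNAs, much more so than PTB elongation. Ribosomes pause or stall at preferred places, most likely because nPTB's codon usage is poorly matched to the available pool, and calf liver tRNA relieves this so that more full-length protein is made.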